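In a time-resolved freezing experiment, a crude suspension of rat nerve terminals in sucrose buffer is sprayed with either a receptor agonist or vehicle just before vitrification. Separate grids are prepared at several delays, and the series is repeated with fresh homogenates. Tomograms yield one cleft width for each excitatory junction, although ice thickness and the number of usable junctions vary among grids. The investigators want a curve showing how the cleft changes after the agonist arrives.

Begin with how a junction reaches the grid. Homogenization leaves its postsynaptic side either sealed into a compartment or open as a patch. Call the respective mean widths S and O. Typically S is near 32 nm, close to the intact 31 nm, whereas O can be near 40 nm with no obvious damage to the postsynaptic density.

If a fraction f of the measured junctions is open, the grid mean is

M = (1 − f)S + fO = S + f(O − S),

or roughly 32 + 8f nm.

Every delay samples different objects, and thin ice may favor the slimmer, open ones. Between vehicle (0) and agonist (1),

M₁ − M₀ = (1 − f₁)(S₁ − S₀) + f₁(O₁ − O₀) + (f₁ − f₀)(O₀ − S₀).

The last term requires no cleft to move. If f rose from one quarter to three quarters, it would create about 4 nm of apparent expansion. More images cannot remove a systematic shift in f, but comparing within a class eliminates the term. The procedure follows from this.

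1. Sample both classes from each homogenate, using the supernatant of an 800 g, 10-minute spin.
2. Assign every junction as sealed, open or uncertain by tracking its postsynaptic membrane through the reconstruction before measuring it.
3. With constant landmarks, obtain S, O and f for each condition and delay, listing uncertain cases separately.
4. Evaluate O₀ − S₀ in each homogenate to learn whether the offset is reproducible.
5. Test S₀ against intact synapses. If both S₀ and O₀ miss that benchmark, revisit the solutions, tissue source and analysis settings.
6. Once S₀ passes, plot S₁ − S₀ against delay, using homogenates as replicates. Show the open class as its own curve.

The algebra is exact, but the 8 nm offset is provisional and may vanish under other conditions, such as purification and return to physiological saline. Step 4 supplies the value for your material.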